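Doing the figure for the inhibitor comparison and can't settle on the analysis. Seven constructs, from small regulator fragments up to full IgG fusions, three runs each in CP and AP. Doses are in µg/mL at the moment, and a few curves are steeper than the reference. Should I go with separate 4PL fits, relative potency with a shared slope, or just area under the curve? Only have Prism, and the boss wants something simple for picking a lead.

Use separate 4PL fits and compare molar IC50s. A shared slope assumes parallel curves, which your steeper ones may not be, and area under the curve depends on the dose range and blurs potency with maximal inhibition.

Convert the doses first, because mass units penalize the large fusions. The concentration in nM is µg/mL multiplied by 1,000 and divided by molecular weight in kDa. Use the whole assembled molecule, and list IC50 per regulator unit too, so that you can see whether a fusion gains anything beyond carrying two copies. Fusions with two CR1 fragments can gain severalfold per unit in AP but little in CP, probably by binding clustered C3b with both units, so the two rankings may differ.

Normalize each run to its uninhibited serum and background controls. In Prism, transform the doses to logs and choose "log(inhibitor) vs. response, variable slope", fitting each run separately. If plateaus are poorly defined, fix the top at 100, and fix the bottom at 0 only for constructs that inhibit fully. Flag partial inhibitors, and report any that never reach 50% as greater than the top dose. Average the three logIC50s and back-transform for a geometric mean and 95% confidence interval, with n as three runs rather than the number of wells.

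For the figure, make CP and AP panels with constructs in the same order, IC50 on a log axis, three points each and a line for the reference. Put the full curves and Hill slopes in a backup slide. If the runs shift together from day to day, plot each IC50 relative to that day's reference instead, labeled as an IC50 ratio. Shared-slope relative potency becomes the better choice later, when comparing batches of one construct.

Pick the lead that inhibits fully and has the lowest IC50 in the pathway that matters for your indication. Check IC90 as well, since steeper curves can change the ranking near complete blockade. With three runs, I would treat differences under about twofold as a tie and decide on expression, stability and likely half-life.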